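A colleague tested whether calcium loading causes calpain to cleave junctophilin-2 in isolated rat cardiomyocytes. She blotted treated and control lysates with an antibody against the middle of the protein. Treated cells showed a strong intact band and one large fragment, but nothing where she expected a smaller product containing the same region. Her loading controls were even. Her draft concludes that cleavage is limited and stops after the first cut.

Neither conclusion follows yet. A short fragment can retain the entire epitope and still be nearly invisible on a denaturing blot. The large fragment is no positive control for it, since each form may respond differently. This behavior is known only qualitatively, for this one protein, and there is no correction factor she can borrow.

She should digest purified junctophilin-2 with 0.01, 0.1, 1 and 10 U/ml calpain, then examine every digest by both Coomassie staining and blotting. Mass spectrometry should establish which bands contain the epitope. If the small product stains clearly but blots faintly, her antibody has a blind spot.

Next, she should dilute that digest into already denatured cardiomyocyte lysate and find the lowest detectable amount of the small product. Its absence is informative only if a biologically meaningful amount would have shown up. Otherwise, she needs another antibody or targeted mass spectrometry of that gel region.

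For now, she can compare each band with itself between treatments and report that the large fragment increases with calcium loading.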